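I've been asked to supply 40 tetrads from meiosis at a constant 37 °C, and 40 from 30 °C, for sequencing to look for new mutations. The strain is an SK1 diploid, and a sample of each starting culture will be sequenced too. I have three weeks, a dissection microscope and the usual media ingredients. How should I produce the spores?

The first worry would be mistaking existing variants for new ones, but the parental sequences will let us subtract those fixed in each starting culture.

What needs more thought is that I must run a process near the end of its range, with the method left open. A protocol earns its reputation under ordinary conditions, and may stop working well short of the organism's own limit. By habit I'd reach for shaken acetate. At 37 °C that gives very few SK1 asci, and I might then bargain for a cooler incubation or a brief heat pulse, neither of which is what was requested.

Although no one knows why, this strain sporulates efficiently at 37 °C by the plate procedure, so that is what I'll use for both sets. I'll grow three colonies overnight at 30 °C in 5 mL YPD each, spin gently for two minutes, and resuspend in 450 µL sterile water. Each plate, containing 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar, gets 150 µL. I'll allow the full ten days, since shorter times are untested, then check the four-spored fraction and dissect within three days.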